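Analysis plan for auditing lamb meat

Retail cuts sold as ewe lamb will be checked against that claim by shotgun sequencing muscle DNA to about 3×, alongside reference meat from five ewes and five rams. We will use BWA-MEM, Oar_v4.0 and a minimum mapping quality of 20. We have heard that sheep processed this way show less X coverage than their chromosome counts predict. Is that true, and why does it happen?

Yes, it is true. X coverage relative to the autosomes, Rx, comes out about a quarter low in females, around 0.75, and about a sixth low in males, just past 0.4. The reason is less clear: an unfinished assembly might depress apparent X coverage, or the quality filter might strip proportionally more reads from the repetitive X, which could occur even with a finished reference.

The audit can be calibrated without choosing between these. Its practical risk is that the human requirement of more than 0.80 would leave honestly labelled meat unverified.

From deduplicated, filtered reads, we will obtain reads per base for each chromosome and divide X by the autosomal mean. The standard error will be the standard deviation of X's ratios to the 26 autosomes, divided by √26.

We will first graph the ten references beside the retail cuts. Should they show the expected drop, our opening rule will be female where Rx minus 1.96 standard errors exceeds 0.65, and male where Rx plus 1.96 standard errors stays under 0.50. If all references are correctly identified, we will query cuts called male and report intermediate ones as unresolved.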